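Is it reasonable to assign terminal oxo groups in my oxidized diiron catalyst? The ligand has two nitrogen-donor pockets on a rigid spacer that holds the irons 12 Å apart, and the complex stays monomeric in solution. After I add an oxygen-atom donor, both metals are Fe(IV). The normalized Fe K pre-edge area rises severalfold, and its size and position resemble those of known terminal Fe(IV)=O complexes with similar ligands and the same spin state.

Pre-edges strengthen when short, unevenly placed bonds mix iron 4p character into the 3d orbitals. This creates ambiguity when irons can share oxo bridges, since a distorted closed core can gain about fourfold in calculated area without terminal Fe=O. You then need the Fe–Fe distance and Mössbauer equivalence to decide.

Your irons are held 12 Å apart in a monomer, so they cannot share those bridges. The normal reading applies. Fit sample and references identically, allow at least 10% area error, and report the agreement as support for terminal oxo groups.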